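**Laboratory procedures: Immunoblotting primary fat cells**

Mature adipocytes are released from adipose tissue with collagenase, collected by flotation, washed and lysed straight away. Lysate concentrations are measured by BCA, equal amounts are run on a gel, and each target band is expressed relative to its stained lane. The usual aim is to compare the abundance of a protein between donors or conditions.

1. Digest without the customary bovine serum albumin (BSA). Even extra washing leaves some behind, and it registers as cellular protein, so targets read too low. It can also produce a spurious 60–65 kDa band resembling GLUT4.
2. Wash three times and lyse in BSA-free solutions, because even a droplet of albumin buffer can rival the cells' scant protein.
3. On first use, process half a sample with BSA and half without, then compare cell recovery and probe for BSA. Omission appears not to cost yield, but the supporting evidence is limited.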